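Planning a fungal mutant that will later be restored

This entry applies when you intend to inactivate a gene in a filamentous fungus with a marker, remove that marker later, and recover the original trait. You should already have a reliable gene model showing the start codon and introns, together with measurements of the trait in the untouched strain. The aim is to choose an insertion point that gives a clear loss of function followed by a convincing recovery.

1. Avoid short introns, because the loxP remaining after Cre treatment can impair function there despite undamaged splice signals.
2. Target about 7 bp upstream of the start codon without deleting bases. The cassette inactivates from here too, and its remnant is often nearly harmless.
3. Minimise that remnant and exclude new start codons, which could divert translation.
4. Test several PCR-confirmed excisants against wild type and the disrupted parent for timing and strength of the trait. This check matters because the evidence is sparse and results elsewhere are mixed.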